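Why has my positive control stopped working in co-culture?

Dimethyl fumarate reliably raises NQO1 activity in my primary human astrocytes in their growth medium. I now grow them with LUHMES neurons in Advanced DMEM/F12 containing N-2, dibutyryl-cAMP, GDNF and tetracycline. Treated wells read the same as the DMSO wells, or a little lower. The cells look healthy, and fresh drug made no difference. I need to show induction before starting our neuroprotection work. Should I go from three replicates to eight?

Hold off on the replicates, because your DMSO wells may already be fully induced. Neuronal medium based on Advanced DMEM/F12 can raise astrocytic Nrf2 so far that Keap1-directed drugs add nothing. About 1-fold is what you would expect, however many wells you run. Switching to CDDO-Me or a Keap1-Nrf2 binding disruptor is unlikely to help.

Here is how to find out.

1. Seed astrocytes alone at your co-culture density. Keep them in growth medium, your LUHMES medium or Neurobasal with B-27 for as long as the real experiment requires.
2. Treat each set with DMSO or 40 µM dimethyl fumarate for about 30 hours. Measure NQO1, diluting the strongest lysates to check linearity.
3. Calculate B as DMSO in the test medium divided by DMSO in growth medium, and F as drug divided by DMSO in the same medium. With a fixed ceiling, F is roughly the growth-medium F divided by B. High B with F near 1 points to saturation.
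4. Since NQO1 has other regulators, check that Nrf2 siRNA abolishes the raised baseline and non-targeting siRNA leaves it.
5. If the response is saturated, change the base first. Dropping cAMP or GDNF is tempting, but the rise occurs without them, and without neurons. Tetracycline and N-2 have not been implicated either, and the responsible ingredient is unknown.
6. Pick a medium with B near 1 and a preserved F. Verify that your LUHMES cells differentiate in it and that the co-culture responds, then calculate replicates from that effect and its variance.

Neurobasal with B-27 is the best first choice, although its support comes from astrocytes alone, with 20 mM added KCl. Standard DMEM/F12 with N-2 seems to leave the baseline low, but drug responsiveness there is uncertain. All this rests on limited NQO1 activity data from one astrocyte source, so let your own plate decide.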